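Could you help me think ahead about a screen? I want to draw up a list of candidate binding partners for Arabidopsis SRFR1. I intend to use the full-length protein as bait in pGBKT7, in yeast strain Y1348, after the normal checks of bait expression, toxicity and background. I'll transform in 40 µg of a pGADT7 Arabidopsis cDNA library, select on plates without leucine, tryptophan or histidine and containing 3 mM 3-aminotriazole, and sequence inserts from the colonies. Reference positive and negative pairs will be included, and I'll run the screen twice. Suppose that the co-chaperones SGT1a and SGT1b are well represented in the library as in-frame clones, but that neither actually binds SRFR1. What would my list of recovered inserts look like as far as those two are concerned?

Your background check uses bait without library inserts, so it cannot account for activation peculiar to one prey. Could SGT1 do that? It would need to bring its Gal4 activation domain to the HIS3 promoter, by binding either the DNA or the Gal4 DNA-binding domain. SGT1 is a co-chaperone with no evident reason to do either. Its acidic stretches add little, because every prey already carries an activation domain.

A more specific possibility is that yeast Hsp90 bridges SGT1 to imperfectly folded bait, which your reference pairs would not reveal. That would need a sufficiently persistent nuclear complex to sustain growth on 3 mM aminotriazole. The selection is mild, but such contacts are generally transient and compete with abundant yeast co-chaperones, so I think this unlikely.

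Finally, a nonbinding plasmid can ride along in a cell that also holds a true positive or has a spontaneous reporter mutation. Those events sample the whole library, in which even well-represented genes are a small fraction.

I would expect SGT1a and SGT1b to be absent from your list, or at most to appear as a stray clone that fails retransformation. Independent clones of both recurring across both screens would be surprising without binding.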